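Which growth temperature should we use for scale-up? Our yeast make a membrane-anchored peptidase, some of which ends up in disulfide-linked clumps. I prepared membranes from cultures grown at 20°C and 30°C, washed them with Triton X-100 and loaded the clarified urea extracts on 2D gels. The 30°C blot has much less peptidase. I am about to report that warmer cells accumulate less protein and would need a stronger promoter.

That report could mistake extraction loss for low expression. Triton can enlarge membrane-anchored aggregates beyond what focusing buffer dissolves, penalizing whichever culture misfolds more.

Prepare fresh membranes without detergent. Mix them directly with 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature, then spin at 16,000 × g for 45 minutes. Since evidence across proteins is limited, boil each pellet in SDS/DTT and blot it beside an equal proportion of supernatant. Compare the summed signals, and measure active enzyme, before choosing a temperature.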